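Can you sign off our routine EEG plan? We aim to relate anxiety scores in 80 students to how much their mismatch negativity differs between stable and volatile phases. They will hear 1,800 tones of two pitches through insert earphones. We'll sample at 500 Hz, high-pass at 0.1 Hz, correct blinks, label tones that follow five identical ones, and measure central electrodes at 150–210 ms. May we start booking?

One thing holds me back. Each student's score is built from four separate averages, all thinned by the same admission criterion. Their error variances add, however little is left of the signal after subtraction. Recordings can therefore look excellent while the score drawn from them is largely noise.

In your plan the thinning comes from waiting for five identical tones, which leaves perhaps 55 trials in each average. With such mild filtering, even the group's phase effect can be missed at that count. Noisy individual scores also pull correlations towards zero, so you could dismiss a real link with anxiety.

Please amend the labelling so that two identical predecessors suffice. Call any pitch change after such a run a deviant, and use the third tone of each run as a standard. If your probabilities are 85:15, measurement error should fall by about 25% with no extra recording time. Whether that is enough for individual differences is untested, so check the score's split-half reliability in a pilot. Start booking once you have tallied the cells in your stimulus files and registered two as primary, with five as secondary.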